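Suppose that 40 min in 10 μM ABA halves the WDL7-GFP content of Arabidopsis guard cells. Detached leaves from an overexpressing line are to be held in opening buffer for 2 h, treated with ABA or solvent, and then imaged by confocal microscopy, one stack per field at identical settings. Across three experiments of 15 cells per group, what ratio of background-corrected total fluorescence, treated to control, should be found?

I start from half as much fusion protein, so I expect half the signal unless brightness per molecule or detection changes. Could the GFP outlive WDL7? Cleavage could leave fluorescent fragments, and if a fifth of the lost protein survived that way, I would read 0.6. However, proteasomal degradation normally consumes the tag too, and nothing here suggests cleavage. GFP maturation takes roughly tens of minutes, but both groups start with the same largely mature pool, so that shifts little.

ABA also raises cytosolic pH by roughly 0.1–0.3 units. With a typical GFP pKa near 6 and cytosol above 7, fluorescence is already near its plateau, so I would gain only a few percent, nowhere near twofold.

Finally, I consider the imaging. One stack probably bleaches a few percent, similarly in both groups. Bright filaments in an overexpressor could saturate the detector and push the ratio upward, but setting the gain on the brightest controls avoids that. A stack takes about a minute against a 40-minute treatment, so staggered treatments keep the timing matched.

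I expect a treated-to-control ratio of about 0.5, with a rough experimental spread of 0.4–0.6.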